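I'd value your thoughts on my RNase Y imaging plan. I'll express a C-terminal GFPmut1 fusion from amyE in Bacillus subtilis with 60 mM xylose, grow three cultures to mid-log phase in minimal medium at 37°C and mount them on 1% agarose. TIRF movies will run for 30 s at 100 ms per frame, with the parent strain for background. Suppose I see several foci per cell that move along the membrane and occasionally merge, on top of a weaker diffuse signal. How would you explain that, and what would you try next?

RNase Y has a membrane anchor and self-associates, so mobile assemblies alongside smaller, unresolved species would produce this pattern.

Merging needs the most care. With a rough diffusion coefficient of 0.03 μm²/s, a focus moves about 0.1 μm per frame and 2 μm in 30 seconds. Several foci sharing a square micrometre or two will often pass within the 0.25 μm resolution limit. Chance overlaps should separate within about a second, whereas true fusion should retain the summed brightness for several seconds.

Expression and tagging could also enlarge the foci. Xylose at 60 mM is about 0.9%, a strongly inducing dose, and adds fusion to any native protein. A thousand molecules confined within 10 nm of the membrane reach roughly 20 μM, against a GFP dimerisation constant near 100 μM. That is unlikely to create bright foci unaided, but could stabilise existing oligomers.

The likeliest explanation is dynamic membrane assemblies of RNase Y exchanging with a diffuse pool, with some mergers being optical overlaps. Next, track intensities through mergers and confirm the pattern with monomeric GFP at the native locus. Then add rifampicin: dispersal would suggest that RNA holds the foci together, while persistence or growth would favour substrate-free assemblies.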